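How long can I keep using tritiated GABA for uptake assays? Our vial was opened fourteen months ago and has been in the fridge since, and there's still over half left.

It's very likely still usable, and tritiated GABA often serves for two years or more if kept cold and clean. Tritium's half-life is 12.3 years, so you've lost only about 6% to decay. The real limits are radiolysis and microbial contamination, and the data sheet should give a decomposition rate for your formulation.

Before the next series, run your standard uptake with and without a saturating blocker, such as 10 µM tiagabine for GAT1, or 1 mM unlabelled GABA. If specific uptake per added count and background match your earlier runs, carry on, and recheck every few months.

If uptake has dropped, count one aliquot directly and another after drying in an approved hood and redissolving to the same volume. Lost counts indicate tritiated water. That misses nonvolatile products, so use TLC against a GABA standard if you need accurate absolute rates. I'd want about 95% purity for those, and would replace the vial below about 90%. Comparisons normalised to a same-day control are more forgiving.

Keep it in the fridge unless the supplier says otherwise, because freezing aqueous tracers can speed their breakdown. Taking out a month's working supply with a sterile tip will help protect the rest.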